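A mycobacteriologist would naturally assume that mutating a protein's secretion motif stops its export. Yet the protein can vanish from the medium while remaining plentiful in detergent extracts of the cell surface, so real signal gets dismissed as background. The reason is unresolved. Deleting its two neighbouring partner genes clears both fractions.

In general, a control that disables one requirement may still give the full signal in a particular assay.

**Exercise**

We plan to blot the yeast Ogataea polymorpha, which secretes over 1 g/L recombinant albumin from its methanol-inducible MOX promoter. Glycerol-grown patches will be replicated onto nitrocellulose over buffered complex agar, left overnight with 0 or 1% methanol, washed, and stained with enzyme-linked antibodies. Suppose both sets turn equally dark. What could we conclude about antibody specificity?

**Solution**

The comparison presumes that withholding one input removes the product, but a system thought inactive may retain enough activity to fill the readout. The methanol-free patch corresponds to the motif mutant, and the membrane to the surface extract. A high baseline would lead us to condemn an antibody that may be detecting albumin correctly. The cases share a pattern, with no common mechanism implied, and here the thing to remove is the product's own gene.

Nothing about specificity follows yet. In Pichia, limited evidence shows that strong AOX1-driven secretors can stain fully without methanol, probably through partial derepression and saturation. Only weak secretors show grading, around 0.05–0.2%. For Ogataea this is a suspicion to test. Put an empty-vector strain on both membranes, incubate the methanol-free plate separately, and develop equally. A specific antibody should leave that strain pale. Then compare induced and uninduced output on Western blots of serially diluted, density-matched supernatants.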